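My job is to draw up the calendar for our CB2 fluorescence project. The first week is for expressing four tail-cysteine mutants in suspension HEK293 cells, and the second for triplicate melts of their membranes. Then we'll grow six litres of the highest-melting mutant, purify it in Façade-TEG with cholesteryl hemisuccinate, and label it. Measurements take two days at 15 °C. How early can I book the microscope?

Every date after the second week hangs on a measurement made in a different environment from the final one. Replicates make such a measurement precise, but can't make it transferable. A protein may lean on its surroundings in ways that show only when those are taken away.

For us, that moment is extraction, which comes after we've committed six litres. The calendar is therefore likely to look safer than it is. A bad choice would surface just before the booking, or during it, when I might mistake decay for conformational change.

With CB2, the membrane order can actually flip. Removing the palmitoylation site leaves the membrane melt intact but makes the purified protein fragile, while removing a nearby cysteine lowers the melt and does little harm in detergent. So the melts can't even tell me which residue is acylated.

I'll give the second week to small purifications of wild type and all functional mutants, matched for detergent, ligand and cholesteryl hemisuccinate. The replicates go into activity decay curves near 41 °C. The third week is for tandem mass spectrometry of wild type and mutants, omitting reduction and alkylation to protect the thioester. In the fourth, I'll hold the best purified mutant that keeps its palmitate at 15 °C for two days. If it stays active, I'll start the large culture and book from that date.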